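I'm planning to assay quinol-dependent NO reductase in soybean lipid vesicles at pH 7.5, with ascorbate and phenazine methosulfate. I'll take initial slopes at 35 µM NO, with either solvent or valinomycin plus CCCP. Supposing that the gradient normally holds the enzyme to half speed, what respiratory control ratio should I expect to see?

You are inferring the size of a restraint from the response to chemicals that lift it. If they also interfere with something that drives the signal, you see only the balance. Something similar probably happens in neurons, where gadolinium blocks both an inward leak and a current flowing the other way, so the leak is underestimated.

In your vesicles, uncoupling should double the rate, but valinomycin can also inhibit the reductase itself. If yours retains about 70% of its activity, expect roughly 1.4 instead of 2. That estimate rests on a single enzyme. NO above about 20 µM can suppress the uncoupled rate more than the coupled one, pushing you closer to 1 and a mistaken verdict of poor coupling.

For a trustworthy ratio, check each ionophore and their combination against solvent in detergent, with the same donor and concentrations. Pick a protonophore that leaves activity intact, beginning with 10 µM CCCP, and use it without valinomycin on fresh vesicles. Run both traces until NO is exhausted, and measure their slopes where they pass the same concentration, around 5–10 µM.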